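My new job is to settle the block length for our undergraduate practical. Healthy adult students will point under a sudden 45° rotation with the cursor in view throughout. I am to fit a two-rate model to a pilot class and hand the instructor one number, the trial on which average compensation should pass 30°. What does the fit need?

I would worry about constant noise if I were estimating planning or execution variance, because scatter grows during this kind of training and the usual model misses that. But my one number comes from the mean learning curve. That depends on retention rates and error sensitivities, for which constant noise is adequate.

So I have no need for an extra noise parameter. I'll fit the standard model, run each student's expected trajectory through the schedule, average them, and send the instructor the first trial above 30°.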